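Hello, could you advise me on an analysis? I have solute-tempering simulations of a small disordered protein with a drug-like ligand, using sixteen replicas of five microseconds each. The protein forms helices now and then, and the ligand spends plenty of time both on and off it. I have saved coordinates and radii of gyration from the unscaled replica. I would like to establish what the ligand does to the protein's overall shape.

People usually compare bound with unbound frames, but unbound frames can be about 1 Å larger than the protein simulated alone, even in apparently converged runs. That can create all the apparent compaction.

Run the protein without ligand, matching force field, box, ladder and length. Subtract its mean radius from the bound mean, combining blocking errors in quadrature. Check the unbound frames against it too, since the offset is not established for every system. Then compare joint size–helicity distributions, because compact helical conformations may become more frequent at unchanged mean size.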